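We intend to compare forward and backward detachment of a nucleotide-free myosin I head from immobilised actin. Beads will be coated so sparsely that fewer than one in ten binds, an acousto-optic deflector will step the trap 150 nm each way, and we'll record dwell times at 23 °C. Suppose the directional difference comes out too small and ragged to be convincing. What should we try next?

Best answer: Most people would blame multiple heads, but with so few beads binding, double attachments should be rare.

I'd look at the moment before each dwell begins, when the force climbs almost instantly to its final value. Treating that climb as irrelevant is safe only if a bond behaves identically however it was loaded. Where the climb affects release, and does so unequally in the two directions, the apparatus contributes a difference of its own.

Here the deflector supplies the climb, and your small difference might be its work. One dynein fragment lets go faster forward after trap steps, yet shows no bias when loaded slowly, possibly because the spike changes how its bond fails. That doesn't tell us whether myosin is affected, or which way. Still, more events could just make a protocol effect statistically convincing, and dropping early releases wouldn't restore an altered bond.

Try slow ramps next, because matched plateau forces don't establish that an asymmetry belongs to the protein. Park the trap and drive the stage back and forth at a nominal 5–6 pN/s, say 90 nm/s with a stiffness of 0.06 pN/nm. Reject rebinding that occurs before the bead returns to centre. Fit the last 200 ms before each rupture for the actual loading rate, multiply by the rupture-force probability density, and divide by the fraction surviving to that force. Overlay these detachment rates on step data from the same preparation, one direction at a time. If they disagree, report the asymmetry as protocol dependent.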